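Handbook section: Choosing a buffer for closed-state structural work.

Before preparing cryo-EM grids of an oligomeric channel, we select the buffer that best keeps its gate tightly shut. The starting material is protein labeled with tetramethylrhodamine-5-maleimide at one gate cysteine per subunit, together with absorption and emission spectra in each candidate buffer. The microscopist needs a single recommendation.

Most people would pick the strongest 520 nm dimer band, but loosened gates can let short-tethered dyes stack better.

1. Measure fluorescence anisotropy in every buffer at 0.05 and 0.5 dye per subunit, because transfer between nearby dyes lowers it.
2. Require steady sparse-sample anisotropy and matching lifetimes throughout, since altered mobility or quenching can mimic movement.
3. Choose the largest sparse-minus-heavy anisotropy difference, which indicates the closest sites.
4. Check the band against known open and closed samples before using it as a marker, because its reversal is sparsely documented.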